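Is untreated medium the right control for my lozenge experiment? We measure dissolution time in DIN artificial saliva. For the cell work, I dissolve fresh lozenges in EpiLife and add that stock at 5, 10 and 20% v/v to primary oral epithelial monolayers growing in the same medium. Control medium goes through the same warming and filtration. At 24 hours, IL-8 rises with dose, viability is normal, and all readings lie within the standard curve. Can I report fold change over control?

Yes, you can. The deciding detail is that your stock is made in the medium the cells already grow in.

This kind of dose series becomes misleading when the product reaches the cells in artificial saliva. Even a recipe containing only salts can push up IL-8 in oral epithelial monolayers without hurting viability, so adding more extract also adds more of a second stimulus. That situation calls for a titration of blank saliva before any product testing.

Your saliva stays in the dissolution test and never enters a well. A blank for your stock would simply be warmed, filtered EpiLife, which is the control you already have.

Go ahead and divide IL-8 at each dose by the mean of the medium controls from the same experiment. Summarize those ratios across independent experiments, and show absolute concentrations and viability beside them. It is reasonable to conclude that the dissolved lozenge increases IL-8 release under these conditions at doses that leave viability intact.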